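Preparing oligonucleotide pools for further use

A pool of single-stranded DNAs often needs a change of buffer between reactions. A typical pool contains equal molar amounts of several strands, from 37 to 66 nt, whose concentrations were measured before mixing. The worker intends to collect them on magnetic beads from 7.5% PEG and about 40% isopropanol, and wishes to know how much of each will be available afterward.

The shortest strand is the critical detail. Near 40% isopropanol, roughly nine-tenths of a 37-mer remains unbound while a 66-mer is almost fully recovered, so a respectable total yield conceals a badly skewed pool. Retaining most of the 37-mer requires at least 51%. For sample volume X, calculate V = X/(0.625 − 0.51), then add 0.51V of isopropanol and 0.375V of bead suspension (20% PEG, 2.5 M NaCl). Expect about four-fifths of the shortest strand back, and confirm the proportions by electrophoresis, since bead formulations may differ.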